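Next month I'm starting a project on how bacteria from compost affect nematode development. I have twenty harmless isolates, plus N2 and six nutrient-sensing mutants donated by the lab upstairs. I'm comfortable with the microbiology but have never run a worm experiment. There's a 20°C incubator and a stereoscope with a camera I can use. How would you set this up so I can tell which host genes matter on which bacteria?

I'd grow synchronized larvae of every strain on each bacterium and photograph them at one fixed time. You're looking for mutants whose difference from N2 changes with diet.

1. Spend two weeks learning to pick, bleach and recognize L4s by their pale vulval crescent. WormBook's "Maintenance of C. elegans" covers basic handling. Keep worms well fed on E. coli OP50 at 20°C for three generations before testing.
2. Ask upstairs about alleles, outcrossing and their own N2, since background differences can mimic gene effects. Freeze stocks early.
3. Seed 6 cm NGM plates with 100 µL of washed bacteria at a common density, say OD600 of 5, and leave overnight. Record lawn thickness, since isolates will grow differently.
4. Bleach gravid adults, hatch the eggs overnight in M9 and add about 50 L1s per plate. This also removes the OP50.
5. Pilot N2 on all isolates and all mutants on OP50. N2 should be around L4 at 40 to 48 hours on OP50, so start with imaging at 48 hours.
6. Run all 147 combinations, including OP50, on three independent occasions. Batches of five isolates are manageable, each with all seven strains and its own OP50 controls. Code the plates and shuffle their positions.
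7. Measure 20 to 30 worms per plate in Fiji, using fixed magnification and a photographed scale. Score the fraction that are adults at 72 hours too, because small doesn't always mean delayed. Record dauers and missing worms separately.
8. Model log length with genotype, bacterium and their interaction, including batch and plate as random effects, and control the false discovery rate. Confirm hits with a time course and a second allele or rescue on a pure lawn of that isolate. Do this even for outcrossed strains, because a background mutation can be nearly silent on OP50 yet slow development on another food.

If lawns vary greatly, use peptone-free NGM with concentrated bacteria to equalize food. Where worms grow poorly, try mixing the isolate with OP50: recovery suggests poor nutrition, while continued delay suggests inhibition. Keep spore formers away from your worm stocks, because spores can survive bleaching.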